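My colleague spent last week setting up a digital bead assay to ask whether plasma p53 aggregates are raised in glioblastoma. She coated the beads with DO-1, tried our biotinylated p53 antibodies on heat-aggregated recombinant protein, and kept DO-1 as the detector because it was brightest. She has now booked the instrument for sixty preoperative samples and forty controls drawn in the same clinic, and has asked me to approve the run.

Reopen the detector choice first. DO-1 on both sides can also count normal p53 dimers and tetramers, which is probably why this pairing reads high in control plasma. Brightness on recombinant aggregates cannot reveal that background.

Keep the beads, and compare DO-1 detection with biotinylated PAb240, which binds an epitope exposed by unfolding, on at least ten patients and ten of the clinic controls. Use whichever separates the groups while keeping controls near the blank. Expect PAb240 to win despite its weaker signal, although some of that signal may come from unfolded monomers.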